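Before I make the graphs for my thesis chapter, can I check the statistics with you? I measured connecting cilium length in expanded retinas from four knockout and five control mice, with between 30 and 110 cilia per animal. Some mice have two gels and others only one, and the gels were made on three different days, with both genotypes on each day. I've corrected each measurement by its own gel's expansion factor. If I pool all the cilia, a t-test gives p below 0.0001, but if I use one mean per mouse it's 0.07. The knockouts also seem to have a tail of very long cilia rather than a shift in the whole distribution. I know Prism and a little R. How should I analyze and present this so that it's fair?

The mouse is your experimental unit, so n is four versus five, and 0.07 is the fairer result. Pooling treats cilia from one animal as independent and greatly overstates the evidence. Your data suggest a difference without establishing it.

1. Keep the per-gel correction, and use Welch's t-test on mouse means as your main analysis. Report the difference with its 95% confidence interval and exact p value. Avoid Mann-Whitney, which has very little power at this size.

2. Check it with a mixed model, which accounts for gels, days and unequal counts. With lmerTest in R, use `lmer(log(length) ~ genotype + day + (1|mouse/gel), data = d)`, with day as a factor. Exponentiating the genotype coefficient gives the fold change. If the gel variance is zero, simplify to `(1|mouse)`. Prism's nested t-test is a reasonable alternative, though it ignores day. Report both analyses, whichever side of 0.05 they fall.

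3. Examine the tail by calculating each mouse's 90th percentile and comparing those between genotypes. The percentage of cilia above a fixed cutoff is easier to explain, if you can justify the cutoff independently. Choose one and label it exploratory, since you noticed the tail in these data.

4. Draw a SuperPlot, with individual cilia as faint dots colored by mouse, large symbols for mouse means, and error bars calculated from those means. Add cumulative distributions with one line per mouse, which will show whether all four knockouts have the tail or just one. Give the numbers of mice, gels and cilia in the legend.

Before plotting, recheck the longest cilia blind, mixed with ordinary ones, for overlapping neighbors or local gel stretching. Stretched cilia often look wider too.

You could write, "Mean length was X nm greater in knockouts (95% CI A to B, p = 0.07), and exploratory analysis suggested a subset of elongated cilia." To confirm it, more mice will help far more than more cilia.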